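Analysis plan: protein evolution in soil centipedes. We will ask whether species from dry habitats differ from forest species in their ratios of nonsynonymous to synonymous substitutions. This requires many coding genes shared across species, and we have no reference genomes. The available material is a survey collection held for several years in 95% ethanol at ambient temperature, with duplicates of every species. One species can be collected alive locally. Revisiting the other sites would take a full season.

We will test the collection for usable RNA before scheduling fieldwork. Cobweb and huntsman spiders stored in this way give thousands of shared single-copy genes from high-quality extracts, so assuming that the RNA is lost risks discarding the data we need. Centipedes may behave similarly.

Because extraction destroys the animal, vouchers will be reserved first. A few duplicates of the local species, covering the available storage ages, will be processed beside a fresh individual. Each will be blotted, ground whole over liquid nitrogen and extracted with TRIzol and glycogen. We will judge quality from full capillary electrophoresis traces, as the natural 28S rRNA break in many arthropods makes integrity scores misleading. Accepted extracts will undergo cDNA synthesis, amplification and paired-end sequencing.

After assembly and removal of prey and microbial transcripts, we will report the proportion of extracts accepted, complete conserved (BUSCO) genes and ortholog counts, with read depth equalized.

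If stored animals approach the control, we will extend the workflow to the remaining duplicates. If only the control works, we will recollect or sequence DNA.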